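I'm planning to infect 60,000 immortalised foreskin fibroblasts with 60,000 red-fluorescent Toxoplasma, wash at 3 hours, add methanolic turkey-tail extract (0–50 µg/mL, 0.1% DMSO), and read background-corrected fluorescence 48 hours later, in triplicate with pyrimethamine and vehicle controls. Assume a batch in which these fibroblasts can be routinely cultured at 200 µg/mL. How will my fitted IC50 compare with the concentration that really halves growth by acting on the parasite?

A tachyzoite that invades during the first three hours is inside its vacuole when the extract arrives, while most that fail are washed away. It then depends on its fibroblast, so host damage could lower fluorescence without any direct antiparasitic action. To shift the IC50, however, that damage would have to be substantial at or below 50 µg/mL. These cells can be routinely cultured at four times that concentration, which makes host failure unlikely even with the added burden of infection. The 0.1% DMSO is well tolerated and matched in the controls.

The parasite next divides roughly every six to eight hours, making fluorescent protein as it grows. By the reading, about 51 hours after infection, untreated parasites will be around their first egress. Prolonged exhaustion of host cells would let inhibited cultures catch up and inflate the IC50. However, only part of the one-to-one inoculum invades, leaving spare host cells, and newly released parasites remain fluorescent in the well. Any compression of the curve should be small.

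The fitted IC50 should therefore approximate the concentration that really halves intracellular growth by acting on the parasite, provided the tested range brackets 50% inhibition. Host toxicity is unlikely to bias it appreciably with this batch.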